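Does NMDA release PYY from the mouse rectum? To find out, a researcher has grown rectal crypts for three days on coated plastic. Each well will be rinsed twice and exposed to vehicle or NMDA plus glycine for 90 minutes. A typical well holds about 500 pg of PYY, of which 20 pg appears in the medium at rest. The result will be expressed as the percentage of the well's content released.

A quick run in magnesium-free saline could show a near doubling with no extra PYY secreted. An intact well gives 100 × 20/(20 + 480) = 4%. If half the crypts lift during stimulation and are discarded, the same release gives 100 × 20/(20 + 240), or about 7.7%. The clue is that total PYY has fallen.

Such lifting can happen rapidly without Mg²⁺, although calcium is present and GLUTag cells tolerate the same treatment. The first requirement is therefore enough magnesium to hold the crypts down.

The second is some unblocked receptors. In neurons, their fraction is approximately 1/(1 + [Mg²⁺] × exp(−0.062V)/3.57), in mM and mV. At −60 mV, that is 7% at 1.2 mM and 22% at 0.3 mM, so partial reduction helps, though a null result remains inconclusive.

Together, these requirements point to the lowest tolerated concentration, which must be measured because detachment is poorly documented. Rinse with 1.2 mM, then rehearse the full 90 minutes at 1.2, 0.6, 0.3 and 0.1 mM. Compare crypt retention in fixed fields, LDH leakage, resting release and forskolin/IBMX responses. Stay at 1.2 mM unless a lower level matches it on all four.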